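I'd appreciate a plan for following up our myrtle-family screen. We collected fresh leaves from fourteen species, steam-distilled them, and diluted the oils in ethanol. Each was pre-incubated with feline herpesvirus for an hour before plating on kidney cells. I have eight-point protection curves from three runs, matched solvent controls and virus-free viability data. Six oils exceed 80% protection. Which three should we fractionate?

The standard choice is to rank by protective potency, which can go wrong when samples carry pheophorbide A. Alcohol extracts this chlorophyll breakdown product from green leaves, and traces can explain all the activity against an enveloped virus, even in darkness. Such extracts are better ranked by protection beyond what their pigment content predicts. Experience varies among laboratories, so test the pure pigment in your assay if you later turn to solvent extraction.

Your oils were steam-distilled, though. Pheophorbide A is not volatile and stays in the still, and diluting the distillate in ethanol cannot bring it back. The standard ranking is right for you.

1. Exclude doses that reduce virus-free viability, and confirm that ethanol alone gives no protection.
2. Fit the six dose responses and estimate each half-protective concentration, with its uncertainty across runs.
3. Take the three most potent oils, settling close calls by the wider gap between protective and toxic doses.
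4. Fractionate them, retest protection and viability, and examine the active fractions by GC-MS.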